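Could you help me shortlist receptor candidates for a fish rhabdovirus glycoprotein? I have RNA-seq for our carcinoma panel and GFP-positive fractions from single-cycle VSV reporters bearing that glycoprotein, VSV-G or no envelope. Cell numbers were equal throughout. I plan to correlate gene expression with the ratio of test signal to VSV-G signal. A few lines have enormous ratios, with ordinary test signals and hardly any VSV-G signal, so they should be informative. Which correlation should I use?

Your highest scores come from tiny denominators. Those lines may simply admit VSV-G poorly, and a tenfold deficit there inflates the ratio tenfold. Your correlation could then favour genes associated with resistance to VSV-G, so rebuild the scores first.

Keep those lines if their test signal reproducibly exceeds dose-matched envelope-free wells. That signal itself shows that they support the reporter core.

Convert each unsaturated positive fraction p to m = −ln(1 − p). Calculate T = (m − m_background)/v, where v is stock volume, and score each line as log10(T_line/T_reference), using the same stock on one fixed susceptible line. Treat undetected entry as an upper bound. Lines negative with every envelope remain unresolved and should not count as lacking the receptor.

Now use a rank correlation against expression, tying undetected values at the bottom. Analyse VSV-G separately, since genes that track both envelopes may affect the core. This scoring is an untested convention, so check that the rankings hold at a second unsaturated dose, and test leading candidates by knockdown.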